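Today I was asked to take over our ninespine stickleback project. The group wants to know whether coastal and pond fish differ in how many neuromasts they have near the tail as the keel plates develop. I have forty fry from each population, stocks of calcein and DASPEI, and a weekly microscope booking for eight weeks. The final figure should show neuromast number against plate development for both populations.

The standard move would be to restain the same fry with both dyes at each booking, but later neuromast counts might then be too low. In threespines, DASPEI reportedly becomes erratic with repeated use. If one of my populations plates later, it will have had more exposures by any given stage, and I could mistake poor labelling for a population difference.

I'll therefore reserve eight fry per population for weekly calcein only, using 0.2% for 10 minutes and washing twice. They will show me how plating progresses. Four fresh fry per population per week will supply the neuromast counts. Two days after their calcein, they'll spend 15 minutes in 0.025% DASPEI, be rinsed and imaged, and take no further part. I'll compare populations at equal plate counts, accepting that each curve is assembled from different fish.

Ninespines may be unaffected, and even the threespine reports are sparse and conflicting. I'll request a few extra siblings, stain them at every booking, and see whether their counts fall below those of once-stained fry at the same stage.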